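A component can seem unimportant when an assay leaves out the circumstance in which it acts. Some fungi make a protein that suppresses a plant's defensive cell death. Paired with the plant's immune receptor alone, it appears inert. Its activity shows only when the fungal trigger is added too, giving it a response to suppress.

Similarly, two fluorescent calcium sensors may perform alike in magnesium-free buffer and very differently in cells, where magnesium raises their background glow unequally. Here the omission flatters performance, but in both cases it conceals a difference that matters.

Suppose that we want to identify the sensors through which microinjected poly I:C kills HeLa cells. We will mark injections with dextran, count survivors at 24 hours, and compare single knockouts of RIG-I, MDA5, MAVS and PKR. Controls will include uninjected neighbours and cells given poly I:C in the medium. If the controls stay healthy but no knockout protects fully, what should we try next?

Poly I:C in the medium stimulates endosomal TLR3 while PKR is idle. Active PKR is thus the absent ingredient, like the fungal trigger or the magnesium. Dismissing endosomes on that control would send us hunting for another cytosolic sensor.

The connection itself is particular to these cells. PKR arrests translation, the short-lived caspase-8 inhibitor cFLIP decays, and a previously tolerable endosomal signal kills. Even injected RNA therefore needs endosomal acidification and the TLR3 adaptor TRIF for full, rapid killing, however healthy the neighbours.

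Add TRIF knockouts and PKR/TRIF double knockouts, and track cells from 3 to 24 hours. Expect partial and full protection, respectively. Then rebuild the combination in PKR knockout cells carrying a drug-activated gyrase B–PKR fusion. Give 10 nM coumermycin and 5 µg/ml external poly I:C, separately and together, and look for combined survival below the product of the separate survivals.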